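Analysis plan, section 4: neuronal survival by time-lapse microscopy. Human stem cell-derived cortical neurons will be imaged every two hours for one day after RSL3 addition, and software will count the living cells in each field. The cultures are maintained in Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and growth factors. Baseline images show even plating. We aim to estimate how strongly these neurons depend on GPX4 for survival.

The primary estimate will come from wells treated without β-mercaptoethanol (BME). Although RSL3 inhibits GPX4 downstream of cysteine supply, this thiol can still suppress killing, and antioxidant-free B27 does not solve that problem. Movies made in maintenance medium could therefore show sensitive neurons surviving.

One differentiation will be split into matched arms with and without BME. The latter will receive a rinse, a complete medium exchange and BME-free drug dilutions. Vehicle wells will establish whether withdrawal is tolerated. Both arms will receive twofold RSL3 dilutions from 2 µM to below 1 nM.

Each well's live count at 24 hours will be divided by its starting count, then normalized to vehicle in the same medium. Protection will be reported as EC50 with BME divided by EC50 without it, or as a lower bound if survival with BME never falls to half. Attributing death to ferroptosis will require rescue by 1 µM ferrostatin-1 and BODIPY-C11 oxidation in GFP-free cells.

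Because laboratories disagree about this protection, the paired arms will determine whether it applies to our neurons.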